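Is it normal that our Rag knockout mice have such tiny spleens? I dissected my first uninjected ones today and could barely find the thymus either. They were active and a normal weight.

Yes, that's completely normal. Rag knockouts can't rearrange their antigen receptor genes, so they have no mature B or T cells, which make up most of a normal spleen. Thymocytes arrest at the double-negative stage, leaving a thymus with around 1% of the usual cells. Expect tiny lymph nodes and no obvious Peyer's patches too. Active mice of normal weight are just what you should see in a clean facility.

A few adjustments make them easier to work with:

1. Expect roughly 5 to 20 million splenocytes, compared with 50 to 100 million from a wild-type mouse, depending on age and preparation. Most will be myeloid and NK cells, so plan your staining panels around the lower yield.

2. Look for the thymus just above the heart, behind the top of the sternum, as a small translucent scrap easily mistaken for fat. Open the chest without cutting the large vessels, and use a dissecting microscope if you need to collect it.

3. Process the whole spleen through a wetted 70 µm strainer into cold buffer with 2% serum. Rinse the mesh well, keep red cell lysis to a minute or two, and resuspend in 0.5 to 1 ml for counting.

4. Include an uninjected mouse whenever you analyse transfers, because it shows your true background. Identify B cells with CD19 and IgM rather than B220 alone, since some NK cells and plasmacytoid dendritic cells carry B220.

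5. Report absolute donor cell numbers alongside percentages, as even a small graft can look impressive in such an empty organ. Spleen weight is also worth recording, although successful B cell transfers may barely change it.

There's no need to regenotype on the strength of this. The finding to follow up would be a large spleen or thymus in an uninjected animal, which could mean a mouse mix-up, infection or a tumour.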